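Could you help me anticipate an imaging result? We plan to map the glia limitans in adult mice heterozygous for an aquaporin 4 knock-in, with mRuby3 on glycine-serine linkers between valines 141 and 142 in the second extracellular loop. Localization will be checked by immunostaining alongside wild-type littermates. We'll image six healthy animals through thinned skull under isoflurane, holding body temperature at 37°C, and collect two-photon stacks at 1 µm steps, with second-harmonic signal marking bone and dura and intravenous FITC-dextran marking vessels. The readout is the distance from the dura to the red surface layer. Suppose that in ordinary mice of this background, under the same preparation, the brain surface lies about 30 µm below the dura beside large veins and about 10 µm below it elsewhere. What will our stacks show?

Aquaporin 4 is concentrated in the astrocyte endfeet that form the glia limitans, so the tagged protein should outline the brain surface, as your immunostaining will check.

Could the tag impair the channel enough to swell the brain and narrow the gap? That would require a substantial disturbance of resting water balance. Yet even mice lacking aquaporin 4 entirely have grossly normal brain anatomy and only slightly raised water content, with their major differences appearing under challenges such as oedema. Your animals are healthy and retain a wild-type allele, so an appreciable shift is unlikely even if the tagged channel conducts poorly. Two-photon axial resolution of a few micrometres is also sufficient to separate layers 10 µm apart.

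Your stacks should show second-harmonic signal from bone and dura, then a gap containing the FITC-filled surface vessels, then a thin red sheet that continues as sleeves around penetrating vessels. That sheet will lie about 30 µm below the dura beside large veins and about 10 µm below it elsewhere.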